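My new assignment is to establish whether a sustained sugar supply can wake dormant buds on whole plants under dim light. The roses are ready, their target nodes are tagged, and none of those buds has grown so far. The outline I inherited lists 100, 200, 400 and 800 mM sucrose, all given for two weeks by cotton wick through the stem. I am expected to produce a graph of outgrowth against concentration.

Before trusting that graph, I need to know that the doses can arrive. At 300 mM and beyond, sugar can form crystals along a wick, even one shielded from drying. My two highest treatments could fall short by an unknown amount and falsely suggest that sugar does nothing. Dropping them would leave the question half answered, so they need direct contact between liquid and plant.

For 400 and 800 mM, or 137 and 274 g/L, I will use the rachis, the central stalk of the leaf at the tagged node. I will secure a filled 1.5 mL tube alongside, leave only the two leaflets closest to the stem, and submerge the newly cut tip immediately to limit air entry. Refills must keep it covered. After a week I will cut back 0.5 cm and dip it again at once. If weighing against an evaporation blank shows stalled uptake, I will recut sooner.

The two lower doses can stay on wicks, through 0.5 mm holes about 5 mm beneath the node. The cutoff rests on limited observation and probably shifts with humidity, so I will still look for crystals.

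Different wounds mean separate graphs for the two routes, each with mannitol controls of matching osmolarity. I also want wick-fed benzylaminopurine, at 50–500 µM, to show that the buds can grow.

To verify delivery, I will give extra plants 3% of their sucrose as ¹³C-sucrose and collect the bud's internode and both neighbors on days four and eight. From the ¹³C:¹²C ratio R, I get δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Values above those of water-fed plants show arrival in the stem, while bud import requires bud samples. Weighing must continue through week two, when uptake is less certain. If sugar arrives and nothing grows, that conclusion holds only at this light level.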